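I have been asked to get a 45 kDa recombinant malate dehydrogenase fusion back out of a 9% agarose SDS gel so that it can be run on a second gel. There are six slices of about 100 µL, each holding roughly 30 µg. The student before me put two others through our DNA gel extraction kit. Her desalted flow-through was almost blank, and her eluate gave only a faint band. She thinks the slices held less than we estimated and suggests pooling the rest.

A hasty reading would take the blank flow-through and faint eluate to mean that little protein went in. More likely, it bound to the silica and never came off. Pooling would just strand more of it.

The change that matters most is adding a thiol before I melt the gel. Oxidation during heating may crosslink the protein into aggregates that resist elution, and putting reductant only in the eluent does not rescue it. We need neither activity nor intact disulfides, so I can proceed as follows.

1. To each 100 µL slice, I add 1 mL of 7.5 M NaI and 400 µL of 3.75 M NaCl, giving 5 M and 1 M. Iodide gives better binding than guanidine salts, and NaCl helps further.
2. I check the final agarose, which is 9% divided by 15, or 0.6%. Recovery drops above 0.8%.
3. **Before any heating, I add 15 µL of fresh β-mercaptoethanol, which makes about 1%.**
4. I bring the pH just below 5, although this mainly helps proteins under about 25 kDa.
5. I heat only until the slice dissolves, then spin the solution through a silica column in portions.
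6. I rinse with absolute ethanol, since water or 70% ethanol would strip protein off.
7. I elute with 0.1% SDS in 20 mM Tris at pH 8. Plain water or Tris will fail after that rinse.

The mechanism is inferred and the size of the benefit is uncertain, so I will first process a known amount with and without thiol. I will run equal proportions of input, desalted flow-through, rinse and eluate on SDS-PAGE beside an input dilution series. Protein in the flow-through means I need more salt or a lower pH. If it appears nowhere, I will check the reductant and the SDS eluent.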